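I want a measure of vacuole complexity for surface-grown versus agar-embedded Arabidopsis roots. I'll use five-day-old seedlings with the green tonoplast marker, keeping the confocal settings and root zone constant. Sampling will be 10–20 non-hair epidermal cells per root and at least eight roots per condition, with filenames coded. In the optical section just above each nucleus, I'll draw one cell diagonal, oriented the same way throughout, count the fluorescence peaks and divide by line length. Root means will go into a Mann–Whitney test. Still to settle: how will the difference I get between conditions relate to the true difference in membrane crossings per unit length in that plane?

Let's follow a cell from plate to microscope. It has spent days developing on or inside agar, and then we probably lift its root into liquid under a coverslip. Could it lose its growth-condition phenotype before we look? Tonoplast strands move within seconds, but that mostly reshuffles crossings, and we average over many cells. Erasing the difference would take net fusion or expansion of vacuoles, which under gentle conditions should take roughly tens of minutes to hours. If we mount each seedling in matching medium without squashing it and image within about ten minutes, we should largely see the state it grew in.

Next we draw the diagonal. Vacuoles are asymmetric, so the two diagonals of one cell can give different counts. For that to bias our comparison, the asymmetry would need a consistent handedness relative to our line, and one that differed between conditions. We have little reason to expect that. A shootward or rootward bias is sampled by either diagonal, and sideways differences should average out over at least 80 cells per condition.

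Finally, we ask whether one peak means one membrane. Two membranes closer than roughly 0.25 µm will merge, so we will miss some crossings. Losing the same fraction in both groups preserves their ratio while shrinking the absolute gap, and losing more in the crowded group compresses the ratio too. Reversing the result would require the more complex vacuoles to collapse largely into unresolved folds, which is unlikely for lobes on the micrometre scale.

We should therefore get a difference that tracks the true one in that plane, with the same sign and probably a somewhat smaller size. We can proceed as planned and report it as resolved tonoplast crossings per micrometre, with the Mann–Whitney test on root means.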